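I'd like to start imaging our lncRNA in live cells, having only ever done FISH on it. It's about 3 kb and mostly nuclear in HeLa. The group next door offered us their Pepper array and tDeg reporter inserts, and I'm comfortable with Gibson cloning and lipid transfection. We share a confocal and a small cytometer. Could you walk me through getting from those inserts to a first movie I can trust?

I'd tag a plasmid copy and validate it with your FISH.

- Put the array at the 3' end, before the polyA signal, unless that end is processed or functional. Use restriction ligation, since repeats confuse Gibson. Grow in NEB Stable at 30°C and sequence.
- Keep the reporter's promoter weak, since CMV or even EFS can outpace degradation and hide spots. HeLa needs testing, so compare UbC and miniCMV by cytometry with and without Pepper, choosing good activation over a nearly dark control. Put an NLS at the N-terminus and tDeg at the very C-terminus.
- Transfect 35 mm glass-bottom dishes with about 1 µg total, trying 50, 150 and 400 ng reporter. Include reporter-only and untagged RNA controls, which should lack spots.
- At 24 to 48 hours, image dim cells at 37°C with a 60x oil objective, low power and 100 to 300 ms frames.

Trust the movie when spots coincide with FISH and match the endogenous distribution. If overexpression distorts that, weaken the RNA's promoter or knock the array in.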